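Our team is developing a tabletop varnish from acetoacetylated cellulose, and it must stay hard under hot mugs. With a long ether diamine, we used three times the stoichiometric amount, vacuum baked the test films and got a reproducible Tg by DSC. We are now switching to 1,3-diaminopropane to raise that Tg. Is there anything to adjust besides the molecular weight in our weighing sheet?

Adjust the ratio as well, starting at 1.0–1.2 amine groups per acetoacetate. Long diamines tolerate overdosing because stripping converts pendant amines to crosslinks. Pendant diaminopropane seems instead to cyclize with its own enamine into a six-membered aminal, which survives baking and ties no chains together. Tg then passes through a maximum, even while retained nitrogen looks ideal.

The evidence comes from a different polyol, so test your cellulose. Measure Tg and solvent swelling at closely spaced ratios from 1 to 2.5, plus your old ratio, and formulate at the Tg peak.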